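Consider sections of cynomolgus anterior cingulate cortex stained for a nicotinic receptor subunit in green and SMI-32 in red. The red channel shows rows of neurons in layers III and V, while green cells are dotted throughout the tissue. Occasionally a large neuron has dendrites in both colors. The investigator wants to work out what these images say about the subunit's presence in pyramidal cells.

Most people would reason that SMI-32 cells are usually pyramidal, so the double-labeled ones probably are too. But suppose SMI-32 labels P pyramidal and M multipolar cells, of which fractions p and m express the subunit. The pyramidal share of the overlap is pP/(pP + mM). If p is zero, that share vanishes, however rare the multipolar cells are. Even "putatively pyramidal" therefore needs separate evidence that p exceeds zero. Trace the shared dendrites, requiring pyramidal somata with dominant apical dendrites toward the pia, and costain the subunit with neurogranin. Claim pyramidal expression only when both agree.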